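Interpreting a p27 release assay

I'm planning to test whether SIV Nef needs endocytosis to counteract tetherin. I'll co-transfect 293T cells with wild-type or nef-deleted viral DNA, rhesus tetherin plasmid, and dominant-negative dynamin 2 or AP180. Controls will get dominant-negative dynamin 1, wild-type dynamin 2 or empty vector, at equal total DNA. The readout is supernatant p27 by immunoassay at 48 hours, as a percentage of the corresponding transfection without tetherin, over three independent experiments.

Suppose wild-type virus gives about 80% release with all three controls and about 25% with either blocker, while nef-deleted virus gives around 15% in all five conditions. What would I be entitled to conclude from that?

Your percentages assume that a blocker's general effects on cell health, Gag production and budding cancel against the matching transfection without tetherin. That is reasonable, since both contain the blocker and equal total DNA.

An effect on tetherin expression would not cancel, because only the numerator contains tetherin. If the dominant negatives suppressed it, however, release should rise, including for nef-deleted virus. Instead, wild-type release falls and nef-deleted release stays at 15%, so suppression cannot explain your pattern.

The reverse possibility is that the blockers raise surface tetherin enough to overwhelm Nef, while the nef-deleted virus hides the increase because it is already at a floor. That would require a substantial increase with both blockers, together with a residual 15% that is insensitive to extra tetherin. Restriction is normally dose dependent and 15% leaves room to fall, so this is unlikely to be the main explanation. Surface tetherin staining would address it directly.

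You can conclude that SIV Nef needs dynamin 2 and clathrin function to counteract rhesus tetherin efficiently in these cells, supporting a requirement for clathrin-mediated endocytosis. Two mechanistically different blockers reduce Nef's advantage from 65 percentage points to 10, a loss of about 85%, while the controls leave it intact. The release assay does not itself show that Nef internalises tetherin or where tetherin ends up, and the small remaining advantage could simply reflect incomplete blockade.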